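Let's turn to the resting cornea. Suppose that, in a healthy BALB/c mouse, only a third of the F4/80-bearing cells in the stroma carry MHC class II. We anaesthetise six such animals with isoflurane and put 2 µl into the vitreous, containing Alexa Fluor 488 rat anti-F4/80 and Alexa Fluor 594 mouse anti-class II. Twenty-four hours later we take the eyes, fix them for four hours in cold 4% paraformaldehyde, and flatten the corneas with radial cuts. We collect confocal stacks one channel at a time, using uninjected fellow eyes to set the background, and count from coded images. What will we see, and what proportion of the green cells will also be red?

Consider what a stromal macrophage experiences. The needle enters well behind it, leaving its surroundings intact. Over the next hours, antibody moves from vitreous to aqueous and gradually into the stroma. The cell binds anti-F4/80, binds anti-class II if it displays that antigen, and internalises some of each. Both Alexa dyes remain fluorescent in endosomes, so the label should survive until fixation.

Being alive, the cell could also drink antibody or capture it through Fc receptors, particularly the mouse IgG, and your uninjected eyes won't reveal that. To turn a third into two thirds, however, half of the class II-negative cells would have to become convincingly red. The antibody reaching them is diluted and being cleared, endogenous stromal IgG competes for Fc receptors, and specific binding concentrates label much more efficiently than fluid uptake. I would expect some faint puncta rather than widespread bright false positives. An eye given a matched Alexa 594 isotype would set that threshold properly.

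The cell might also stop resting and induce class II after the injection. A day is long enough for that to begin, but substantial induction generally needs an inflammatory signal such as interferon-γ. A clean posterior puncture is unlikely to supply much across the cornea, so any shift should be modest and mainly near the limbus.

You should see scattered green, irregular or branched stromal cells, more numerous towards the periphery, with both surface and punctate labelling. Roughly a third should also be clearly red, assuming your clone recognises the BALB/c H-2d haplotype, and the remaining two thirds or so should be green only. Double-labelled cells should be commoner peripherally, and you may see some red-only dendritic cells.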